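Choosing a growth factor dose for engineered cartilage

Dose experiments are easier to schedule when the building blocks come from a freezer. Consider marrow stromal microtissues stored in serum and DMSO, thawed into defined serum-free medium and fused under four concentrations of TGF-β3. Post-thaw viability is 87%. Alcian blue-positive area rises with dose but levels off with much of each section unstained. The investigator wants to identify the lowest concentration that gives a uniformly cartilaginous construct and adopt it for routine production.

First establish where the unstained tissue lies. Pale bands tracing the original microtissues suggest damage that preceded dosing. Immediate transfer to serum-free medium can kill their outer cells, probably through a sharp decline in the osmotic pressure exerted by proteins. The dead layers apparently stay embedded in matrix and become glycosaminoglycan-poor seams. Growth factor cannot revive them, so the plateau may reflect thawing injury and point to the wrong dose.

A good viability score offers little protection. With evenly distributed cells, the surviving fraction beneath a dead layer of depth t is (1 − t/R)³, where R is the radius. For a radius of 250 µm and a depth of 10 µm, that is 88%, although every joining face is dead.

Repeat the series from new vials, keeping protein high until the DMSO is removed.

1. Warm all solutions and thaw at 37 °C.
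2. Wash each 1 mL of thawed material in 10 mL of DMSO-free medium made with 90% serum.
3. Soak it in 50% serum and then 10% serum, for five minutes each.
4. Wash and resuspend it in serum-free chondrogenic medium, then divide it among the doses.
5. Fuse at 2% oxygen, as 20% produces pale joints of its own. Choose five-day microtissues over ten-day ones.
6. On day fourteen, examine the junctions and plot Alcian blue-positive area fraction against dose. Select the lowest concentration that reaches the plateau with continuously stained junctions.

This procedure rests on in vitro work with few donors, and its mechanism is unconfirmed. Pilot it at one dose against directly diluted and never-frozen microtissues, holding donor, age and oxygen constant. Map dead cells with confocal live/dead imaging and an ethanol-killed control, then compare staining after fusion. Do not rely on resazurin, which may fall despite good survival. Even well-washed stromal constructs may remain slightly paler than fresh ones, so that difference alone does not justify a higher dose.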